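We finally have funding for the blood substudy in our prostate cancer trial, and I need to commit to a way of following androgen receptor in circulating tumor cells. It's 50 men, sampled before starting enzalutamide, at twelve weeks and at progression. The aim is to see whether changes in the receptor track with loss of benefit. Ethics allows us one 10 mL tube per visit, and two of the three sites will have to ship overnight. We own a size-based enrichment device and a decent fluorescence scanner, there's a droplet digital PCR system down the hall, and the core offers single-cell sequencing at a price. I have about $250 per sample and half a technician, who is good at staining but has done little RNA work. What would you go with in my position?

I would use your enrichment device followed by immunofluorescence for AR abundance and nuclear localization. It suits your technician, tolerates shipping and should fit your budget across 150 samples.

1. Collect into a preservative tube compatible with your device, and process everything at about 24 hours, including local samples, so shipping doesn't masquerade as biology.
2. Stain for DAPI, cytokeratin, CD45 and the AR N-terminus, which also detects splice variants. With a fifth channel, add a validated AR-V7 antibody.
3. Before enrolling, spike healthy blood with LNCaP (AR positive), 22Rv1 (AR-V7 positive) and PC-3 (negative) cells, and test recovery after shipping.
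4. Fix exposures and scoring rules in advance, then record cell count, nuclear AR intensity and nuclear to cytoplasmic ratio blind to outcome.

Expect few or no cells in many samples, especially from responders at twelve weeks. Score those as unevaluable for AR, and treat the study as exploratory.

If your device allows it, remove the plasma first, spin it again and bank it at -80°C. Droplet PCR for AR amplification and mutations then gives you a fallback when cells are scarce.

Droplet PCR on cell RNA is better if AR-V7 is your main question, but needs RNA-compatible tubes and experienced help. Single-cell sequencing would exceed your budget.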